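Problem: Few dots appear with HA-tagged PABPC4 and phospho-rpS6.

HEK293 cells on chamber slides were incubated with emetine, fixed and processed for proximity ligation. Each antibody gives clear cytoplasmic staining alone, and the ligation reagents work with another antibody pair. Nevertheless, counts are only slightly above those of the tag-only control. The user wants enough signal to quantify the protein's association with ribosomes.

Check the pretreatment first. Even irreversibly stalled ribosomes can lose regulatory partners. Emetine, like cycloheximide at 200 µg/ml for one hour, can reduce dots and induce eIF2α phosphorylation, which signals initiation arrest.

Try cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixing promptly alongside vehicle-treated cells. Blot sister cultures for phosphorylated and total eIF2α. Adopt this condition if (treated − tag-only)/(vehicle − tag-only) is near one and phosphorylation remains basal. Otherwise, cut back or omit the drug. Evidence is limited to one protein, so verify the response for yours.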